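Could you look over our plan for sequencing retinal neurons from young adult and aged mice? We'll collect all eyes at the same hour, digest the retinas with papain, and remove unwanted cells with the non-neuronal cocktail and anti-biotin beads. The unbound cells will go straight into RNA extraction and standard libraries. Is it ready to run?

Daily rhythms are the usual concern with retina, but your fixed collection time handles them. I'd look instead at your reliance on the unbound fraction. A depletion is only as complete as its labelling, and whatever it overlooks gets analysed under the wanted cells' name.

Mouse retina has blood vessels. If their cells come through more readily at one age, you could mistake vascular transcripts for a signature of neuronal ageing.

With adult brain, the cocktail gives some labs 90% purity, while others are left with endothelium or oligodendrocytes. Mouse retina lacks the latter if you trim off the optic nerve, but I'd suspect the former until you've checked. Pilot both ages and measure Pecam1 and Cldn5 against Map2. If they persist, split a suspension and give half 10 µL of CD31 MicroBeads with the anti-biotin beads. Should this tentative brain remedy transfer, Ct(Cldn5) − Ct(Map2) will rise. Quantify the pilot RNA too, and move both ages to low-input libraries if either gives less than about 100 ng.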